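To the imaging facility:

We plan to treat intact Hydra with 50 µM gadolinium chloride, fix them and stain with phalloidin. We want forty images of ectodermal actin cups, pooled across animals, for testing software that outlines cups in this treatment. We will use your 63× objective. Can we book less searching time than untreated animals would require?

Reply:

Your booking counts on a drug making an early structure more plentiful. That becomes risky when the real target lies further along, because extra starts need not produce extra finishes. Indeed, this dose markedly increases cups in intact Hydra without detectably increasing dextran-filled vesicles after a 20-minute pulse. Someone collecting vesicles would have to budget on the untreated yield.

Your software, however, needs only pictures of cups in treated animals. Some of those cups might never have closed, but each still supplies an outline, so their fate cannot change how quickly you collect forty.

Go ahead with the shorter booking. Gadolinium enriches exactly the structure that you want, and phalloidin reports it directly. Fix and stain as usual, estimate the session from the cups per field on your first slide, and stop at forty usable images.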